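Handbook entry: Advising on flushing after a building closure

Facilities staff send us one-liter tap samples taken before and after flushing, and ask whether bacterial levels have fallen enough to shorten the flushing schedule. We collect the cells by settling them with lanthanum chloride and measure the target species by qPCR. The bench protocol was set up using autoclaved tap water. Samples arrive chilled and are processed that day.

1. Dissolve 1.68 g of sodium bicarbonate per liter (20 mM) first. Lanthanum alone may concentrate nothing from non-autoclaved water, making taps look falsely clean.
2. Skip pH adjustment, because shifts between 7 and 9 do not improve capture.
3. Add LaCl₃ to 0.2 mM, mix for 20 minutes, settle for 60, and keep the bottom tenth, which holds the flocs.
4. Before advising, assay both phases of spiked, non-autoclaved building water for each target, because capture varies by species and supporting evidence is limited. Aim for over 60% in the flocs, since 10% means no enrichment.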